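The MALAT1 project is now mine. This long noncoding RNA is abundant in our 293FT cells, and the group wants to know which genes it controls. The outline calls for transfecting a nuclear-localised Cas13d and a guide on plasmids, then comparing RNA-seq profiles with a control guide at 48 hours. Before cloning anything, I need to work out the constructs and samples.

Knocking down an abundant RNA with DjCas13d in transfected 293FT cells typically changes hundreds of other genes, whereas hfCas13d with the same spacer changes far fewer and gives broadly similar knockdown. That matters because my whole result is a gene list. Neither intact rRNA nor steady enzyme protein would show that DjCas13d was behaving. Extra cutting of bystander RNA is the probable cause, but my choice doesn't depend on that.

The gap holds for at least some targets from about 160 to 10,000 transcripts per million, and even poor knockdown at the low end can come with hundreds of changes. Different labs have reached different results, though, so I need my own comparison.

1. I'll make hfCas13d the default and accept slightly less depletion. I'll also decide now how much depletion is enough.

2. I'll build four conditions, giving each enzyme the same MALAT1 spacer and, separately, a non-targeting spacer. Each guide needs its enzyme's own direct repeat.

3. I'll co-express untargeted mCherry as a separate gene and transfect at least three replicates, using the delivery method planned for the real experiment.

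4. At 48 hours, I'll measure MALAT1 by qPCR. For each enzyme, the mCherry drop is 1 minus the targeting signal divided by that enzyme's control signal.

5. I'll keep hfCas13d if depletion is adequate and its drop is no bigger than DjCas13d's. Otherwise, I'll compare both by RNA-seq, each against its own control. Normal mCherry alone can't clear DjCas13d, particularly as we don't know how sensitive the reporter is with endogenous targets.

6. I'll confirm the key genes with antisense gapmers, above all if mCherry falls, because hfCas13d can still alter some genes.

I'm cloning all four constructs, and the main experiment will use hfCas13d unless my own sequencing favours DjCas13d.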